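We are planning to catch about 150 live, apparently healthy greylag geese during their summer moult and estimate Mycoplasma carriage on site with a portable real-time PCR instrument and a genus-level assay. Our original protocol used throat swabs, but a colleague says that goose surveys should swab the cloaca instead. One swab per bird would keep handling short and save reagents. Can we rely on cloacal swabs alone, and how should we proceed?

Your colleague has good grounds for the advice. In apparently healthy greater white-fronted and taiga bean geese sampled after hunting, most birds are positive at the cloaca, while almost none are positive at the throat. A throat-only survey of those birds makes common carriage look rare, and adding a throat swab to a cloacal one gains few or no carriers.

The remedy is dependable for those geese, but the advantage is less clear in greylags, and it may or may not carry over to live birds in summer. Your first catch should therefore decide the protocol.

1. Take both a throat swab and a cloacal swab from the first 15–20 geese. Use separate tubes labelled with ring number and site, and change gloves between birds.
2. Extract both sets in the same way and test them with the same genus-specific 16S rRNA assay on your portable instrument.
3. Include extraction blanks, no-template controls, a positive control and an internal amplification control. Repeat any invalid reaction before scoring it.
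4. Classify each bird as positive at both sites, the cloaca only, the throat only or neither. The throat-only count shows what you would lose by dropping that swab.
5. If the cloaca finds carriers and the throat adds few or none, sample the remaining geese at the cloaca alone.
6. Otherwise, continue with both. That includes the case where every swab is negative, which gives you no basis for preferring either site.
7. Divide the birds positive under your chosen scheme by the number validly tested. Give a confidence interval, name the sites and call the figure detected carriage, as some carriers might slip past both swabs.

Pack enough supplies to swab all 150 geese twice, and keep taking both swabs until you have read the paired results from the first batch.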